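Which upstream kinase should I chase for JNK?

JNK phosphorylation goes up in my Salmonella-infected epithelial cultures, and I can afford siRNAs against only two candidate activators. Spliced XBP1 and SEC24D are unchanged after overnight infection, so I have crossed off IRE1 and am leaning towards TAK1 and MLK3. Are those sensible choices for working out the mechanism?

**Accepted answer:** Put IRE1 back. Its kinase can drive JNK through TRAF2 even when splicing fails, possibly because infection lowers the ligase RTCB. SEC24D merely follows spliced XBP1.

Before ordering, blot phospho-IRE1 (Ser724), total IRE1 and RTCB from 1 hour onward, using phosphatase inhibitors. Divide the infected phospho/total ratio by that of same-hour mock. If it rises reproducibly, call IRE1 active, record splicing as a separate result, and test whether independent IRE1 siRNAs block JNK activation. Labs disagree about this pattern, so verify it in your cultures.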